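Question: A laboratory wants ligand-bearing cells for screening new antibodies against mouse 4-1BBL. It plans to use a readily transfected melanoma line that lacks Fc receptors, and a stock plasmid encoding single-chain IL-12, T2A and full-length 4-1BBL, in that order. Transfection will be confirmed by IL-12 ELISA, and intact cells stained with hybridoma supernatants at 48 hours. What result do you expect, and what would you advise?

Model answer: False positives from Fc binding are a familiar hazard in antibody screens, but these cells have no Fc receptors.

The weak point is that a secreted product is being used to vouch for a membrane product made after it from the same message. Shared translation does not guarantee that both arrive, and the first protein's journey may even hinder the second's. One unconfirmed explanation is that a signal peptide commits the ribosome to the translocon, disrupting a following protein whose N-terminus must stay cytosolic.

IL-12 supplies that signal peptide, and 4-1BBL has that type II orientation. The size of the effect cannot be deduced, but for this pair, on limited evidence, expect roughly a hundredfold fewer positive cells than separate plasmids give. Secretion stays near normal. The ELISA will therefore approve the cells, most supernatants will look negative, and useful hybridomas may be thrown away.

When 2A links these two kinds of protein, the type II protein belongs first by default, even though it then carries about twenty extra residues outside the cell. Rebuild the insert as Kozak, full-length 4-1BBL without a stop codon or added signal peptide, T2A, and IL-12 with its p40 signal peptide and the final stop. Before screening any supernatants, verify display on intact cells at 48 hours with an established anti-4-1BBL antibody.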